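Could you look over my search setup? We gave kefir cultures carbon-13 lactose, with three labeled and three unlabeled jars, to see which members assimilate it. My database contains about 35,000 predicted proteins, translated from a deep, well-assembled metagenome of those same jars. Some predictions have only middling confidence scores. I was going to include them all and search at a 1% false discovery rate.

Go ahead with all of them. Severe trimming before a search matters when the entries are de novo readings of the spectra, because wrong sequences of equal mass, tailored to those spectra, can displace the correct ones. Your entries came from the jars' DNA, so a doubtful gene call has no such advantage, and cutting it could cost you a real protein. Add common contaminants, run your usual tryptic target-decoy search at 1%, and quantify incorporation using the unlabeled jars as reference identifications.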